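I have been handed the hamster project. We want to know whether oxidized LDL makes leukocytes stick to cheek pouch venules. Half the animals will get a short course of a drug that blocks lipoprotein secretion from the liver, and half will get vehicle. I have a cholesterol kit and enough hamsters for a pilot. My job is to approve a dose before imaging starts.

The drug acts on LDL supply, and nothing in this design restrains oxidation. Relative to vehicle, total oxidized LDL (oxLDL) is roughly LDL concentration times oxidation per unit of LDL. In wild-type mice, blocking secretion can halve the first and nearly double the second. I could approve a dose on cholesterol and leave exposure untouched. The evidence for that offset is thin and its cause unknown, so I need to check it in hamsters.

I will approve a dose only if oxLDL per mL of plasma falls by more than assay error and vehicle variation can explain. I will collect blood into EDTA and antioxidants, then blot equal plasma volumes with E06, an antibody against oxidized phospholipids, and with anti-apoB, beside native and oxidized LDL standards. E06/apoB gets its own column, since it only describes oxidation per particle. As a cross-check, I will measure hydroperoxides in gel-filtered LDL at equal protein and multiply by relative LDL concentration.

If the total holds steady, I must find a way to reduce oxidation too before booking the microscope.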